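A biochemist spinning aggregated synuclein protein through a sucrose gradient would naturally take the bottom layer for fibrils. Yet dense, non-fibrous clusters can sink just as far and inflate the fibril estimate. A spin in plain buffer separates them, because the clusters stay suspended.

Likewise, beer from fungus-infected malt can contain a compound with exactly the mass of coumaroylserotonin, a familiar plant product. It is an isomer, exposed by its fragments and retention time. In both cases, two things agree in one measurement, and the familiar one gets the credit.

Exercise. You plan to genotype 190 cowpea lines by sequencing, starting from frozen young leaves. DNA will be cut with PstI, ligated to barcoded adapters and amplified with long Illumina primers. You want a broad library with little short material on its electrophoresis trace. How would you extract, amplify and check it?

Solution. The trace reports only length, so unrelated molecules of similar length will receive one name. Here that name would be primer dimer, the counterpart of the fibrils and the coumaroylserotonin. But leaves also supply multicopy organelle genomes. Blaming a product of these on primers alone would leave its template in place, competing with the library.

In common bean PstI libraries, a dominant product near 90 bp most likely comes from mitochondrial DNA, apparently through partial primer annealing. For cowpea this is only a suspicion. Process total, mitochondrial, chloroplast, nuclear and lambda DNA, plus water, with conventional cycling. A peak confined to the first two implicates mitochondria, whereas one with lambda or water implicates reagents.

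If mitochondria are implicated, suspend ground leaf in buffer containing 0.5% Triton X-100, spin at 200 g for 10 minutes, and extract the nuclear pellet. Use about 24 two-step cycles of 95°C and 72°C, 20 seconds each. Confirm that the peak shrinks before gel-selecting 200 to 500 bp.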